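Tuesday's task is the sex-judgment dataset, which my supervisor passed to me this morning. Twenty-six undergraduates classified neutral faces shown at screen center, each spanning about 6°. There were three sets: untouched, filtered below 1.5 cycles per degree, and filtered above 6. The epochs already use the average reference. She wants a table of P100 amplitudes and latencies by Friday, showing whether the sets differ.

My instinct is to reuse our O1/Oz/O2 template, but the high-pass set worries me. With faces this small and central, it could swing negative at all three, so even leaving out Oz wouldn't rescue the template. I'd still get numbers, possibly from a rebound or the window's end.

I'll build the whole table from PO7 and PO8 instead. Since other groups' results vary, I need to see what ours do. That means five electrode panels with one line per set, plus topographies around 100 ms. Our usual all-trials plot won't serve, as the untouched and low-pass responses could swamp a negative one. A site stays only if all three lines peak positively, and I won't let effect size sway me.

Should high-pass come first or last, highest or lowest? There is no consensus, so I can't use that as a sanity check. It could sit near 140 ms, in which case my 60 to 140 ms window must grow for all sets. Then I'll log each student's highest local maximum by set and side, flag gaps, and make sure every entry comes ahead of the N170.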